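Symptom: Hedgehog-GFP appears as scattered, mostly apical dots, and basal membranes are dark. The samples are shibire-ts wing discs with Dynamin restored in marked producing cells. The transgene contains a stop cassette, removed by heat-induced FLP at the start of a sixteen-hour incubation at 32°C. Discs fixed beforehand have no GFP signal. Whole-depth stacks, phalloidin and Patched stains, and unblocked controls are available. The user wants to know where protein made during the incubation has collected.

The usual approach is to read the fluorescence directly as the location of new protein, and its flaw is that GFP also reveals anything made earlier. That matters in constitutively expressing discs, where a block produces basal accumulation that may come from an older pool or a higher dose. In these samples, the stop cassette prevented expression until the incubation began. There is no earlier tagged pool, so the direct reading is sound. Dark basal membranes are expected, and the experiment needs no redesign.

Continue with routine analysis.

1. Use phalloidin in side views to identify the lumen and both epithelial surfaces. Leave peripodial signal out of the count.
2. Display the levels that hold the dots, probably apical and subapical, while counting through every plane.
3. Adjust detection on the uninduced discs until almost nothing is picked up. Begin with a volume floor of 0.03 µm³, and apply the same intensity threshold throughout.
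4. Confirm the block in orthogonal sections. Almost all dots should touch the cell cortex, with no Patched-positive Hedgehog dots inside the cytoplasm. A punctate appearance alone does not imply uptake.
5. Record how far each dot lies from the nearest producing cell in three dimensions. If excision is patchy, use only cells that express the tagged protein as the source.
6. Convert each disc's distance histogram to fractions before averaging. Compare blocked and unblocked discs by their individual medians, 90th percentiles and shares within the roughly 8 µm stripe of strong Patched staining.

Report the dots as tagged protein made since induction. Support for an apical preference is qualitative, so check that it recurs across your discs and include XZ views. Note any time spent at room temperature, which can partly reverse the block. Fixed images may lose fine basal protrusions and cannot show which path the protein took.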